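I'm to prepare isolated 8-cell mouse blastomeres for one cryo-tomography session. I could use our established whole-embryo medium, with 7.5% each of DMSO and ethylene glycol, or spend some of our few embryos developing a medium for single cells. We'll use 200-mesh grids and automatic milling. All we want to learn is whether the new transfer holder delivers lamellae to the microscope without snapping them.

A recipe for a big specimen is going onto a small one, which can conceal an overdose: the protection succeeds, so nobody sees its price. Indeed, these cells vitrify at 2.33% of each, though not at 1.75%. Anything beyond the threshold costs protein contrast and probably impairs alignment, so for averaging I would titrate down.

But would fainter protein change this answer? I'll be looking at low-magnification overviews to see whether each slab still spans its trench. That is a distinction between solid material and vacuum, and no particles will be picked or aligned. The contrast loss may well occur, but it can't make a snapped lamella look whole.

I'll use the established medium, record each lamella before transfer, and count those that arrive intact.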